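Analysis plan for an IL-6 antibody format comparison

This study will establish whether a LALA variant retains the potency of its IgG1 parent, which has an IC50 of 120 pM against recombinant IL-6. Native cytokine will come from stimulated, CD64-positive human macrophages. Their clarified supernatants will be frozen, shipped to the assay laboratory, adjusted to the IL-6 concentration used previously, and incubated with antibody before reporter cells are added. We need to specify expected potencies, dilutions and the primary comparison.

Both formats are expected near 120 pM. A roughly tenfold rise for LALA would be anticipated if macrophages were secreting beside the reporters, where only the parent could compensate through CD64 anchoring. Here, antibody is premixed with cell-free supernatant, so neither continuing secretion nor anchoring to producers applies. We will use the standard series for both, with ten threefold dilutions from 12 nM. We will fit four-parameter curves, verify both plateaus, and average log IC50s across runs. The primary comparison is the LALA-to-parent ratio, which should be near one.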